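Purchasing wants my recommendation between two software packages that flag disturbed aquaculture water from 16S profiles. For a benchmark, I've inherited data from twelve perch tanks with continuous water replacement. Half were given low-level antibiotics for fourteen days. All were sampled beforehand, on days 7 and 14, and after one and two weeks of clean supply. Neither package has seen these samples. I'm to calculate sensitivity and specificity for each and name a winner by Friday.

Most people would first make the dosing log the answer key, counting every later treated sample as positive. That could penalise a package for being right. Water may take two weeks to respond clearly to a low dose and can look like control water a week into washout, even when fish skin is still altered. An accurate detector might score only about 25% sensitivity on that key.

I'll build the key from the water before viewing either package's predictions. Date by date, I'll compute Bray–Curtis dissimilarities at equal depth and run a tank-level PERMANOVA against same-day controls. A treated set is positive only when its distances to controls clearly exceed those among controls and those at baseline. I'll compare R² with its chance average of 1/11.

Controls, baselines and control-like washout sets are negative, with past exposure noted separately. Ambiguous sets go unscored. Since those timings are weakly established, washout water that still diverges stays positive.

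Then I'll score both packages, telling purchasing that this ranks detection of current water disturbance and cannot certify fish recovery.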